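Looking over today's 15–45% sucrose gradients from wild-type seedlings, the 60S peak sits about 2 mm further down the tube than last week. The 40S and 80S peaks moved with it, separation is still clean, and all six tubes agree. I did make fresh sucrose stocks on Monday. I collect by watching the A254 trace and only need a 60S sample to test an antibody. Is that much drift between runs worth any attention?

No, 2 mm is ordinary variation between runs. All three peaks moved together, the separation is clean and the tubes agree, so your fresh sucrose stocks are probably just slightly less concentrated than the last batch. Because you collect by the A254 trace, the exact position doesn't matter.

Go ahead and take the centre of the 60S peak, leaving the shoulder next to the 80S. Save a little input and some of the 40S peak too, as they make handy positive and negative controls for the antibody.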